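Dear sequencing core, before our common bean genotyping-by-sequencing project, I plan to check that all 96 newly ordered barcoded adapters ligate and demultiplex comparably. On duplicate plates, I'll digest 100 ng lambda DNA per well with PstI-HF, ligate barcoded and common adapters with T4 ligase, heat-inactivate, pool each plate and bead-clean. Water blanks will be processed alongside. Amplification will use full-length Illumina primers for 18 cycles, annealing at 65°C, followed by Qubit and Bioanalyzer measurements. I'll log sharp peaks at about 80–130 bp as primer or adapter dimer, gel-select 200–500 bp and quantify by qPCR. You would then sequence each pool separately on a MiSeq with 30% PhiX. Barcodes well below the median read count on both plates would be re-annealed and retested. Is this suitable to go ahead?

Each barcode's read count begins with lambda fragments carrying two PstI ends, so I first want to know whether enough of them reach the gel window. Lambda has 28 PstI sites, and much of its mass lies in fragments too long to amplify well. However, adapters and primers add roughly 130 bp, so the selection captures inserts of roughly 70–370 bp, and lambda supplies around ten of those. Every well offers the same set, and 100 ng provides roughly two billion copies of each, which is ample.

Could those fragments be diverted before pooling? Dam and Dcm methylation do not block PstI. Some fragments will circularise, rejoin or receive identical adapters at both ends, but these losses should be similar across wells. Surviving PstI activity could recut restored sites, but standard adapters for this method are designed not to restore them. Heating inactivates the ligase before pooling, so leftover barcodes have little chance of joining another well's DNA.

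After pooling, all barcodes share the same cleanup, PCR and gel slice. Differences in barcode length could nudge a borderline fragment out of the window, but that is unlikely to mimic a failed adapter. A lambda library will give sharp peaks, so I also wondered whether real products might be logged as dimer. Nearly all should run above 130 bp, and the water blanks will show which peaks need no insert.

On the MiSeq, the few inserts and shared restriction remnant give low base diversity, which 96 barcodes and 30% PhiX should adequately offset. Separate runs keep the two plates distinguishable, and requiring low counts on both helps separate a poor adapter stock from a single bad well. Lambda won't predict locus coverage in bean, but this test only asks about adapters.

I would go ahead as planned. I am fairly confident that the risk of misjudging adapters is low, because the substantial losses fall about equally on every barcode.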